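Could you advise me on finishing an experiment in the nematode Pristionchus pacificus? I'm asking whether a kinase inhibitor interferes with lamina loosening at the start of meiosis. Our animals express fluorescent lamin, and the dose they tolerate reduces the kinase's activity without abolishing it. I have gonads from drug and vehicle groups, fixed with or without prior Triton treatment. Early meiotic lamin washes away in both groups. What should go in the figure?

A figure labeled "no effect" could miss a real defect. Partly inhibited kinase may phosphorylate lamin enough for Triton to remove it, but too little for its normal shift away from the rim.

Build the main panel from your gonads fixed without Triton. Take single equatorial confocal sections of mitotic and early meiotic nuclei, keeping the interior above background and avoiding projections. Convert each nucleus's mean intensities to Q = (rim − background)/(interior − background). Plot one point per gonad, D = mean early meiotic Q/mean mitotic Q, and compare drug directly with vehicle. Choose gonad numbers from pilot variability.

Beside it, plot extracted meiotic rim intensity as a percentage of mitotic rim intensity. If the drug pushes D toward 1 while extraction stays normal, that supports partly impaired loosening. If neither changes, report no detectable effect at this dose.

The reasoning comes from limited C. elegans evidence, so first verify your staging and that vehicle animals give D below 1. Include an extraction-resistant control if you can obtain one.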